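A control that quietly produces the effect under study makes a successful experiment look mediocre. Consider bacteria designed to catch harmless virus particles by an envelope protein. Particles without that protein seem the perfect blank, but they can stick anyway, probably through sugar-bearing molecules. Subtract them, and much of the real catch disappears on paper.

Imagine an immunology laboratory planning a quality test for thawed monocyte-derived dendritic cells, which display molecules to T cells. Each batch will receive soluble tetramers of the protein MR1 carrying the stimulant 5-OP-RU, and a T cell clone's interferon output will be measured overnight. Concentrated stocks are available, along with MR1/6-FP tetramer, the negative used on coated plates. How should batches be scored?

Once more, the handiest baseline is an almost identical reagent whose inactivity is taken on trust. Should the 6-FP version generate signal, as the blank particles do, subtracting it would make healthy batches fail. The resemblance is in the arithmetic, and implies no common chemistry.

In fact, MR1/6-FP can be silent on a plate yet stimulate T cells when dendritic cells receive it at high concentrations. The finding is limited to one clone and remains unexplained.

The laboratory should score against wells holding both cell types and no tetramer. It should test both reagents at matched doses from well below 0.1 picomolar upward, allowing for a rise at the top of the control curve. The routine dose should give a clear, unsaturated 5-OP-RU response while leaving 6-FP at background with those same cells.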